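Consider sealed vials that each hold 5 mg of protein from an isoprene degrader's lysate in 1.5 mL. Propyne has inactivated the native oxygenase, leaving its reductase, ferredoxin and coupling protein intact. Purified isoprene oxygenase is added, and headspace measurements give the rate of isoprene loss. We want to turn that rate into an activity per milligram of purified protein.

Dividing by the mass added assumes that every oxygenase molecule is equally well supplied with partners. A simple model shows how this can fail.

Let E be the oxygenase concentration, and let C and F be the much smaller totals of coupling protein and ferredoxin. Assuming independent binding with a common dissociation constant K, the fractions of oxygenase carrying each are roughly C/(K + E) and F/(K + E). If turnover requires both, then

rate ∝ E × C × F/(K + E)².

The rate grows linearly at low E but falls as 1/E at high E. A large dose of active enzyme can therefore yield almost nothing. This mechanism is unproven, so the turning point must be found experimentally.

1. Take the provisional dose as 0.1 × lysate protein mass, here 0.5 mg. As little as 1.25 mg may be too much.
2. Assay 0, 0.125, 0.25, 0.5 and 1 mg with unchanged lysate.
3. On the linear portion only, calculate (rate − zero-dose rate)/mg added. This activity is apparent, since it depends on partner supply.
4. If nothing rises, reduce E, or add both partners equimolar with it, before concluding that the enzyme is inactive.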